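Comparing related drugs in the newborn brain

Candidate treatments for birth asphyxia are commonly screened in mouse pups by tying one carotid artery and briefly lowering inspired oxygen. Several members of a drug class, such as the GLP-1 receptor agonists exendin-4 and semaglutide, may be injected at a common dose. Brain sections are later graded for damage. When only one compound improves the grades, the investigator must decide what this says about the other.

Measure blood glucose in the injured pups first, sampling each drug and vehicle group before treatment and after 30 minutes, 2 hours and 24 hours. Equal doses need not have equal side effects. Although this class seldom causes hypoglycaemia in adults, semaglutide can produce a swift, day-long and sometimes fatal fall in injured pups at a dose where exendin-4 does not. Because the injured brain fares worse without glucose, the whole benefit may disappear. Adding animals cannot remove this bias, and changing to subcutaneous injection does not prevent the fall.

Where glucose is low, give 2 mg/g orally, recheck, and supplement further as needed. Titrate semaglutide downwards, using single injections across roughly 0.1–0.5 µg/g, and seek protection with normal glucose and no excess mortality. Report deaths alongside survivors' grades.

The supporting evidence is limited to one mouse strain treated immediately after injury, and it does not separate dose reduction from supplementation. To distinguish them, run vehicle, the original dose and the reduced dose with and without glucose. Record temperatures in the nest too, since cooling can exaggerate protection.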